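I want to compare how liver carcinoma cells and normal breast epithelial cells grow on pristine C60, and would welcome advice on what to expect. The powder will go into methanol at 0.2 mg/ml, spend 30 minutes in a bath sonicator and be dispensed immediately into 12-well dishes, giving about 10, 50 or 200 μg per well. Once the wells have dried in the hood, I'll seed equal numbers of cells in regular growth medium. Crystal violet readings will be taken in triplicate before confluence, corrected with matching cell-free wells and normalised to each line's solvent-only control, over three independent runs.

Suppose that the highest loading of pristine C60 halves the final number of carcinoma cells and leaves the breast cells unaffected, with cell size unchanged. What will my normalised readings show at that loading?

Crystal violet reports the amount of attached cellular material. With cell size unchanged and cultures below confluence, the corrected signal should be approximately proportional to cell number, provided that the coating is the intended material and its background is removed.

One concern is that sonication might convert C60 into a derivative with different biological effects. Cavitation can generate radicals, but a bath delivers modest energy, and methanol vapour cushions bubble collapse. C60 is also almost insoluble in methanol, so most molecules remain inside crystals throughout the 30 minutes. Changing the result would require extensive modification of the crystal surfaces or an exceptionally potent trace product. Neither is likely under these mild conditions, and the methanol evaporates before seeding.

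A second concern is that the deposit absorbs light and may bind some dye, which would make the inhibited carcinoma wells look fuller than they are. Cell-free wells with the same loading, medium incubation and washes subtract this contribution. Cells could alter how much powder is retained, but raising a reading from 50% to 75% would require a mismatch equal to a quarter of the entire control signal. That is unlikely for nonporous crystals with limited dye-binding capacity, particularly if the extracted dye is read free of particles.

At 200 μg per well, the normalised readings should therefore be about 0.5 for the carcinoma cells and about 1.0 for the breast cells, or 50% and 100% of their respective solvent-only controls. The carcinoma value indicates fewer attached cells, without distinguishing slower division from death or poorer attachment.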